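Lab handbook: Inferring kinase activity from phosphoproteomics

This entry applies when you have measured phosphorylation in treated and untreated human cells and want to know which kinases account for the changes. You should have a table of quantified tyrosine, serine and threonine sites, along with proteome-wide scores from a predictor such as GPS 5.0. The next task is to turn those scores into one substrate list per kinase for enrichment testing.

1. Build lists at low, medium and high stringency for each predictor and kinase class, because tightening can leave mainly shared sites.
2. Count kinases whose Jaccard index (intersection divided by union) with any other reaches about 0.5, since enrichment barely separates these.
3. Check whether sites listed in more databases receive more kinases. Study bias is a possible, unproven cause of overlap.
4. Choose the least overlap with acceptable coverage. Start GPS 5.0 tyrosine kinases at a 15% false-positive rate, because tightening to 4% increases overlap, linking even distant relatives.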